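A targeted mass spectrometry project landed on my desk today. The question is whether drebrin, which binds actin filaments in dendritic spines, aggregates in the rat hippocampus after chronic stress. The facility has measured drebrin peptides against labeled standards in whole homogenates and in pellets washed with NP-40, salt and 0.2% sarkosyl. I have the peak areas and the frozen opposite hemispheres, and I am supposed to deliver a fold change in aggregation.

Once digested, filament-bound drebrin and aggregated drebrin yield the same peptides. Only the washes can separate them, and these washes leave actin behind. If stress releases drebrin from filaments, the pellet signal could drop substantially while a small aggregated pool grows. A precise instrument would simply measure that misleading drop precisely.

I need new pellets from the frozen tissue, taken through Triton, dense sucrose, overnight high salt with DNase, and two 0.5% sarkosyl washes. First I will add actin peptides to the assay and run a pilot with tissue containing a known aggregate. Actin must fall to blank levels while that aggregate remains. Lingering actin calls for stronger washes, and a lost aggregate calls for gentler ones. Aggregate recovery alone is insufficient, since mild washing passes that test too.

Then I will measure homogenate and both pellets for every rat, judging aggregation from the harsher pellet. I don't know that drebrin shows this masking, and the paired measurements will help me check. Meanwhile, I will report any decrease as possible loss of cytoskeleton-bound drebrin, with aggregation unresolved and possibly increased.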